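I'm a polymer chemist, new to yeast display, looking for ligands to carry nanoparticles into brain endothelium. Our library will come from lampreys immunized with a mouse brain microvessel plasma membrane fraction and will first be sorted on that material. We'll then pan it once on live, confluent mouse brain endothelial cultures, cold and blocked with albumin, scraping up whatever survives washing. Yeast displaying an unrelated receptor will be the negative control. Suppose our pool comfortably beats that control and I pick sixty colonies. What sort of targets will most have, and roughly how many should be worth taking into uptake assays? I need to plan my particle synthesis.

I'll start with what the lampreys actually receive. Brain microvessels are wrapped in basement membrane, and a plasma membrane fraction from them is likely to carry collagen IV, laminin and proteoglycans. Those can raise binders, and sorting on the same material will retain them alongside binders to true membrane proteins and intracellular contaminants.

Panning on live cells should remove most intracellular specificities. Cold limits internalization, while albumin and the unrelated receptor deal reasonably with general stickiness. But cultured endothelium also lays down matrix. Confluence hides much of it, though gaps, edges and cells retracting during cold washes can expose it. Matrix is abundant and firmly anchored, so yeast carrying many thousands of receptor copies should grip it through washes that strip yeast from sparse surface proteins. Scraping then collects that matrix along with the cells.

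Matrix binders can thus be favoured at every stage. They would also comfortably beat the negative control, because their binding is real and specific. Nothing here selects for uptake, and only some of the true surface binders will recognize something that internalizes. Sixty colonies will probably include repeated sequences as well.

My expectation is that most clones will recognize extracellular matrix, with a minority against the cell surface. I'm fairly confident of that direction and much less sure of the numbers. If ten to fifteen bind cells, removing duplicates and weak binders might leave about five worth an uptake assay, of which perhaps one or two internalize, and possibly none.

Before making conjugates, I'd sequence the sixty and compare the unique clones on decellularized culture matrix and on cells detached without protease, advancing those that prefer cells. I'd budget particle synthesis for about five ligands plus a control.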